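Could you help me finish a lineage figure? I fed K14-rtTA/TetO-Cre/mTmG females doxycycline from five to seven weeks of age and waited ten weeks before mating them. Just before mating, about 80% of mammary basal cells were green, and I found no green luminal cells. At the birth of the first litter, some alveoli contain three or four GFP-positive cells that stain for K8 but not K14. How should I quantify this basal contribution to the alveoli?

Treat those clusters as probable driver leak for now. K14-rtTA/TetO-Cre can recombine luminal cells during pregnancy without doxycycline, however long you waited. A moment of Cre expression is enough, so negative K14 staining offers no reassurance.

Your priority is a cohort with all three transgenes and no doxycycline exposure, collected at the birth of their first litters. The leak is only sparsely documented, and there is no rate you can borrow.

Measure luminal clones per epithelial area, their sizes and the labeled luminal fraction in both cohorts. With mice as replicates, subtract the never-induced mean from the induced mean. Only the remainder reflects induction, and it could include luminal cells marked during feeding.

Note any clones lacking green basal neighbors, which favors luminal origin. At 80% basal labeling, having such neighbors tells you little.

If an excess survives, label luminal cells almost completely using K8-rtTA, with its own never-induced control. Look for dilution in ducts and alveoli separately, and exclude expansion of unlabeled luminal cells before crediting any drop to basal cells.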